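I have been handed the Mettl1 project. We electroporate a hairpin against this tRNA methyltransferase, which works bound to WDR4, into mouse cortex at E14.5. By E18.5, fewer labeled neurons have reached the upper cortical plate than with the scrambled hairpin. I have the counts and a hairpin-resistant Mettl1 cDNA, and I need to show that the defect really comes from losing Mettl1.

My instinct is to add back METTL1 alone, but it needs WDR4. Although the hairpin doesn't target Wdr4, there may be too little free partner to support the added protein, so a real phenotype could go unrescued.

I'll clone Wdr4 under the same promoter. Beside the scrambled control, I'll run the hairpin with empty vector, resistant METTL1, WDR4, and both. Recovery with only the pair would support a specific, partner-dependent defect. I don't know whether this complex needs both supplied, but failure of METTL1 alone won't prove an off-target effect.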